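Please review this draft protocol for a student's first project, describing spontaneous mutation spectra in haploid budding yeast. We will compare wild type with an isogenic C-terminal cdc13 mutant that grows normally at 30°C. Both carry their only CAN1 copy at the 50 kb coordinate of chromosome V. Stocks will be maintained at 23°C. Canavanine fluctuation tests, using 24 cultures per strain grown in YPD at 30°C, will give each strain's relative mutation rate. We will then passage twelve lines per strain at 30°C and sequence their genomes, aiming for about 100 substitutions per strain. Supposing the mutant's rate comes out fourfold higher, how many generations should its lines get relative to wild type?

The tempting answer is a quarter as many generations. That works if CAN1 reports the genome-wide substitution rate, as it roughly does for a mutator acting throughout the genome. Cdc13, however, protects telomeres, so I need to ask whether this reporter is representative in this mutant.

One concern is resistance through loss of the chromosome end, which adds no substitutions. From memory, the outermost essential gene on that arm, PCM1, lies near 44 kb. If so, a terminal deletion reaching CAN1 at 50 kb would kill a haploid, largely removing that route.

Local point mutagenesis remains, though. Poorly capped telomeres are resected, sometimes for tens of kilobases, and the exposed single strand is prone to damage and error-prone copying. Cells can recover with all their essential genes intact. I don't know how often resection would reach 50 kb in this allele, but normal growth at 30°C cannot exclude it, since canavanine resistance arises only a few times per ten million divisions and rare episodes could dominate that rate. Given a fourfold increase caused by a telomere protein, an effect concentrated toward chromosome ends is a serious possibility. The assay also counts indels and complex changes, and 24 cultures cannot distinguish any of these explanations.

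The outer 50 kb of all 32 ends totals 1.6 Mb, about 13% of the genome. A fourfold increase confined there would raise the overall rate only 1.4-fold, so quartering the generations would yield about 35 substitutions. A steeper rise nearer the ends could give more, but CAN1 cannot tell me that.

Taking an approximate remembered wild-type rate of 0.003 to 0.004 substitutions per genome per generation, twelve lines need around 2,500 generations to collect 100. If the mutant really is fourfold higher everywhere, matching that duration simply gives a better spectrum from the same number of genomes.

Shortening the mutant's passages risks leaving the student well short of mutations, so I would give both strains the same number of generations, roughly 2,500.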